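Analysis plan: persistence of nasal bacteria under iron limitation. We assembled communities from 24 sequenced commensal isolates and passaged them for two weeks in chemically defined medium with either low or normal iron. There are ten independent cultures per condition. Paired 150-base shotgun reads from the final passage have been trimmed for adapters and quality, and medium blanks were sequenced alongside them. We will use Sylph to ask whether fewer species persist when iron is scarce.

These reads arise from bacterial isolates growing in defined medium, so the libraries contain no host tissue DNA that needs removing. The trimmed reads will go directly to profiling.

Swabs taken from a nose would need more care. Their reads are mostly human, and removing those with Bowtie2 in very-sensitive-local mode, with mates unpaired, can lower Sylph richness by roughly two-thirds while barely changing overall composition. Such samples call for counting species under both default and sensitive filters. Our cultures pass through no host filter, so that comparison is unnecessary.

The usual analysis therefore applies.

1. Subsample the culture libraries to a common depth, because deeper sequencing detects scarcer members.
2. Run Sylph with identical settings against the isolate genomes.
3. Inspect the blanks for cross-contamination.
4. Count the species detected in each culture.
5. Compare the iron conditions with a permutation test, treating each culture as one replicate.

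We will report the difference in mean richness with a confidence interval and interpret it as a difference in species persisting above the detection limit.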